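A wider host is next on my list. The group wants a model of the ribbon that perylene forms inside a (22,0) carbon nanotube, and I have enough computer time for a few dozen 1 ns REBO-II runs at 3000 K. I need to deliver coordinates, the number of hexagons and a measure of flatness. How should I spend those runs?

Default parameters leave hydrogen in the way of complete fusion, and in practice extra heat destabilizes the tube. I need weaker C–H bonds, but only slightly weaker, since overshooting can turn the carbon into lumps or cages.

Raising just the attractive C–H exponent to 1.54 Å⁻¹ works in a periodic, 3 nm (18,0) tube with about 33 guest carbons per nanometer and a Lennard-Jones term holding them off the wall. My wider tube could shift that narrow window.

I will therefore run the same three packings at 1.4344, 1.54 and 1.60, keeping the wall term and all hydrogen. Each product gets a hexagon count and a mean guest distance from the best-fit plane, because ring counts alone would let cages through.

If no setting gives ribbons, I will scan by 0.01 between one that leaves hydrogen-rich fragments and one that clumps or curls. If all three stall, I will rerun without hydrogen and go higher only if that fuses. I will adopt the lowest exponent that repeatedly gives flat ribbons.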